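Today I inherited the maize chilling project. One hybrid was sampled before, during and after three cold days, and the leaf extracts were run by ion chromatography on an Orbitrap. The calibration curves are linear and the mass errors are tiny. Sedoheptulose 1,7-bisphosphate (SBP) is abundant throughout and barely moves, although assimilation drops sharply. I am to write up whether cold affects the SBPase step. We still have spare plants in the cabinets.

Most of the SBP measured in a maize leaf can stay unlabelled in ¹³CO₂, so my flat trace might be a large background hiding a small, responsive pool. Accurate mass won't settle this. An isomer would weigh the same, and SBP held outside the cycle would match our standard perfectly.

I need the share that turns over. I'll feed spare plants humidified air with ambient-level ¹³CO₂ at their cabinet's light and temperature, freeze-clamp unshaded leaves between ten seconds and an hour, and keep unfed controls. After correcting the isotopologues for natural abundance, I'll confirm that sedoheptulose 7-phosphate, the product of SBPase, labels well. Active SBP is then roughly total SBP × (1 − m₀), where m₀ is the wholly unlabelled fraction at the plateau.

Warm and chilled plants each need a run, since I don't know whether cold shifts that fraction. The estimate assumes one pool turns over fully and the other never labels, so I'll show the totals too. Until then, my write-up gets only those conclusions that hold with SBP removed.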